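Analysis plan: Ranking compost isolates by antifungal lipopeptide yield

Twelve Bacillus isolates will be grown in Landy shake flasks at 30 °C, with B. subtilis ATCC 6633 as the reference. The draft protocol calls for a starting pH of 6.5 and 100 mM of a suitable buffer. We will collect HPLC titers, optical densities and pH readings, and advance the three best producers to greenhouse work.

A buffer described as suitable for pH 6.5 will often be MES, which suppresses mycosubtilin production in our reference strain, even at constant pH. Under the drafted conditions, the reference would make about a sixth of what it makes in MOPS, so ordinary isolates could look outstanding beside it. How far the isolates share this sensitivity is an open question, and their order could also be affected.

The primary ranking will therefore use cultures in 100 mM MOPS (20.9 g/L free acid), started at pH 6.5. Each lipopeptide will be quantified separately, alongside biomass and pH, for no less than 72 hours. Peak antifungal lipopeptide titer will be the main outcome, and product per biomass the second. Results from different buffers will not be pooled.

Before MES is used for any isolate, replicate flasks with 100 mM MES must match or surpass both MOPS and unbuffered flasks on both outcomes, all from pH 6.5. Any shortfall will be reported without assigning a cause, which would require pH-controlled cultures with and without MES.

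The three highest producers in MOPS will advance.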